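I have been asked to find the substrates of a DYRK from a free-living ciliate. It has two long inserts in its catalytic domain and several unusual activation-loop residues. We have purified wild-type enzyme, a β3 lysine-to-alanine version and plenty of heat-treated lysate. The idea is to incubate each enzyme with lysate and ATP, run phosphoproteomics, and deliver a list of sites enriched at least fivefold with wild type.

My list will depend on how inactive that lysine mutant is. In a DYRK this divergent, it could keep about half its activity. Real substrates would then differ only about twofold, and the cutoff would discard them. Evidence for such tolerance is narrow, so I need to measure our enzyme before booking the spectrometer.

I'll make more candidates now: an activation-loop tyrosine-to-phenylalanine mutant, substitutions at the unusual loop residues and a catalytic-aspartate mutant. With wild type, I'll find a generic substrate and a linear reaction time. Then I'll assay equal amounts of everything beside a mock purification, using one unsaturated exposure and enough replicates to resolve a twofold difference. Percentage activity is 100 × (mutant − mock) / (wild type − mock).

Could I skip this if the lysine mutant proved dominant negative in cells? No, because a half-active protein can block a response strongly while an inactive one does nothing.

Whichever well-behaved mutant sits near background goes into the screen. Once I have a native substrate, I'll recheck that control on it.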